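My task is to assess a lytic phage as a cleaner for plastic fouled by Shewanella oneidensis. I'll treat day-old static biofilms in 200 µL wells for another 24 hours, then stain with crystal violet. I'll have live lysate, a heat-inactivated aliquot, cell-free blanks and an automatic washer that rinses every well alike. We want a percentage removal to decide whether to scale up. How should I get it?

The usual worry is that uneven rinsing strips biofilm, but the washer takes care of consistency.

I'm less sure what to call 100%. I would instinctively choose the disabled version of the treatment, yet disabling one function says nothing about the rest. If the yardstick moves, everything measured against it seems to move the other way. I remember this from RNA splicing reporters, where an accepted neutral insert can contain an unnoticed suppressing motif. Inserts that do nothing then appear to enhance splicing.

My version of that insert is the heated aliquot. The analogy can't give me a direction, but heated phage stock is known to be capable of increasing biofilm in this species. The reason is unknown, and other labs' findings are mixed. If ours does it to established films, I'd count extra growth in the controls as cleaning, and might recommend scaling up something useless.

So wells given 10 µL of plain medium will define 100%. Two other groups will get 10 µL of live stock, about 10^6 PFU, or identically diluted heated stock. From each experiment's blank-corrected means, I'll calculate removal as 100 × (medium − live) / medium. I'll analyse heated stock separately against those same medium wells, to check whether it adds biomass in our hands.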